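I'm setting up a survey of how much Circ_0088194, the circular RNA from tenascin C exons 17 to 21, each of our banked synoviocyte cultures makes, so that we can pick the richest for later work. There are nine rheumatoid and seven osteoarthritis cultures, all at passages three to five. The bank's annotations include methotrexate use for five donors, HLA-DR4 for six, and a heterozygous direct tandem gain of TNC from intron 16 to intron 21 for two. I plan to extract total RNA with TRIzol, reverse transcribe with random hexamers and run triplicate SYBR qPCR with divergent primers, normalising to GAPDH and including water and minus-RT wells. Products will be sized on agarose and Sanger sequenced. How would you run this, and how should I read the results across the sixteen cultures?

Run it as planned, but add an RNase R comparison, and don't rank the two cultures with the TNC gain on their untreated signal. In those two, your assay will probably count linear mRNA as circle. The other fourteen can be ranked in the usual way.

Divergent primers normally identify the circle because only back-splicing places exon 21 directly before exon 17. A direct tandem duplication from intron 16 to intron 21 gives a gene that runs through exons 17–21 and then 17–21 again. Ordinary splicing of that allele produces the same junction in a linear message. Random hexamers will copy it, and the product will have the same size and Sanger sequence as the circle's. The minus-RT wells will stay clean because the template really is RNA. Since synoviocytes express plenty of TNC, and circles are usually a small fraction of their host's output, even one such allele could put those cultures falsely at the top.

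Split RNA from both carriers and several non-carriers, including your leading candidates, into RNase R and mock digestions. Measure the junction and a linear TNC amplicon outside exons 17–21. True circle should largely survive while linear TNC falls sharply. If the carriers lose much more junction signal than the non-carriers, that excess was linear. Use equal starting RNA and take GAPDH from the mock aliquots, since the enzyme digests it too. Then compare the candidates on their resistant signal.

Methotrexate use and HLA-DR4 might be associated with real differences in expression, but neither changes what the primers detect. Leave the carriers' untreated values out of any rheumatoid versus osteoarthritis comparison.

For later work, choose the highest non-carriers. Even if a carrier proves rich in circle, a junction siRNA would also attack its duplicated linear transcript.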